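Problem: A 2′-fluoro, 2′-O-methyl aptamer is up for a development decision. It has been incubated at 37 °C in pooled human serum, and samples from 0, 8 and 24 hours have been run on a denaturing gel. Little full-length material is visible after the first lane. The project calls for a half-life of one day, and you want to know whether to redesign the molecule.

The usual response is to reject anything that misses the cutoff, but that verdict depends heavily on the bottle of serum. A heavily modified aptamer's half-life can differ more than tenfold between human sera. Even an approved drug's oligonucleotide can pass in one and fail in another.

Repeat the assay in at least three separate human sera that have not been heat-inactivated. In each, run a clinically validated benchmark, such as the pegaptanib oligonucleotide, matching concentration, serum fraction, PEG status and, where possible, end protection. Quench the serum before adding aptamer for time zero, then sample at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours. Fit the full-length fraction to exp(−kt), take 0.693/k as the half-life, and divide candidate by benchmark within each serum.

Proceed if the ratio reaches 1 in the most reactive serum, survival in ordinary sera suits the application, and the survivors still bind. Redesign if the candidate is reproducibly worse. This working rule rests on little evidence, so repeat close calls independently.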